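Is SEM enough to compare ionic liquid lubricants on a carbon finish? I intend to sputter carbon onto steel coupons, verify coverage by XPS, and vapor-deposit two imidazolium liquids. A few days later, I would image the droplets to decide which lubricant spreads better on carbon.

Coverage measured before dosing does not establish what droplets sit on afterward. Evaporated carbon on indium tin oxide can open or detach under imidazolium liquids, judging from SEM appearance only. Whether sputtered carbon on steel does so is an open question, so check yours. After dosing, examine gaps and edges at high magnification beside dosed bare steel and an undosed coating handled identically. If both coatings have openings, fix the coating or handling. If only the dosed one does, reduce the dose and look again. Compare lubricants at matching doses on intact carbon, away from edges.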